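When is a second opinion really the first one repeated?

Cell biologists often follow DNA repair by watching two stained markers fade from the nucleus. In certain non-dividing mutant cells, both fade while the DNA stays broken, possibly because the alarm pathway they belong to is faulty. A physical test for breaks reveals the damage.

Geneticists can overestimate how distinct two populations are when they measure mixtures of many individuals' DNA on arrays. Noise contributes, as may overlooked rare variants. Fresh mixtures repeat the exaggeration, whereas testing individuals exposes it. In each field, the reassuring second result has passed through the same weak step as the first.

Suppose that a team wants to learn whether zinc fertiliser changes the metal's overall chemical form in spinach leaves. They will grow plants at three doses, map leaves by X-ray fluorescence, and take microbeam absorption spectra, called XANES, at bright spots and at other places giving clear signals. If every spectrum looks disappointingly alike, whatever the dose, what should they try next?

All those places have something in common: enough zinc for a tiny beam to read. Spectra on and off the spots are thus related much as the two markers are, and collecting more is like ordering more DNA mixtures. The sample favours forms found where zinc is concentrated. Fertiliser might change the chemistry of the faint remainder, or its share of the metal, and the team would still announce no effect.

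Clear spectra away from hotspots may come from moderately rich tissue, so their resemblance to hotspots isn't evidence about the dilute zinc. Indeed, spinach hotspots can resemble zinc histidine while bulk tissue resembles zinc malate. Missed dilute tissue is probably responsible, though evidence is thin and grinding may contribute.

The next experiment should set hotspots against bulk XANES at every dose. The team should use a broad beam on intact, matched leaves, keep the reference compounds and energy calibration identical, and judge the fertiliser by those bulk spectra.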